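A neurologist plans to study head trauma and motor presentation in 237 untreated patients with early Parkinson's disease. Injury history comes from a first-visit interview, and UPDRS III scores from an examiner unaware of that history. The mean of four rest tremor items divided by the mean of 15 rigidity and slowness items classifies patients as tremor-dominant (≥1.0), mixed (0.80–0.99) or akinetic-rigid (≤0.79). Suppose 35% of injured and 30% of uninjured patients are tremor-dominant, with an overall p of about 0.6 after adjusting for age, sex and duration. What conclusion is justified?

Your comparison depends on what survives as an injury becomes an interview answer and an examination becomes a category. Some injuries will be forgotten, and minor knocks may be pooled with serious trauma. Forgetting would dilute a real association, but hiding a large one would take extensive misclassification or recall that differed by subtype. Everyone here has early Parkinson's disease and a similar reason to search their memory, so modest dilution is more likely.

The motor signs reach the score fairly intact, since no medication is suppressing them and the examiner doesn't know the history. The next step, division, leaves overall severity behind. A patient with twice the tremor and twice the rigidity and slowness gets the same ratio, while action tremor doesn't enter at all. Trauma could therefore worsen everything proportionally without changing anyone's category. That limits your conclusion to subtype, but subtype is what this ratio is meant to describe. A zero denominator is hardly a concern, because the diagnosis requires bradykinesia.

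Finally, the ratios become three categories, and the precision depends on how many patients were injured. If roughly 60 were, your five-point difference would have an unadjusted 95% interval of about 9 points lower to 19 points higher. Even an equal split would leave a margin of roughly 12 points either way. That argues against a very large difference but leaves room for a moderate one.

You can conclude that, among these untreated patients with early disease, there was no evidence that reported head trauma was associated with motor subtype after adjustment for age, sex and duration. Report 35% versus 30% with the adjusted estimate and its interval, without calling it a trend or proof of equivalence. The result doesn't address whether trauma raises the risk of Parkinson's disease, since everyone studied already has it.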